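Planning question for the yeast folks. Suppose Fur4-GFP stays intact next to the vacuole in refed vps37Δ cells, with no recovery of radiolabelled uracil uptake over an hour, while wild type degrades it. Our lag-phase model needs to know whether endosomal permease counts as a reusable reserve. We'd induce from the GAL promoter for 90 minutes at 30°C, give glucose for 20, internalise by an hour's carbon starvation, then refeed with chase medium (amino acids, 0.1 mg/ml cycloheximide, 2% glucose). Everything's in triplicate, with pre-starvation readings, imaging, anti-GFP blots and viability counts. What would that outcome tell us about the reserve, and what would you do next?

Intact Fur4-GFP beside the vacuole fits retention in the class E compartment of an ESCRT-I mutant, and degradation in wild type fits normal vacuolar sorting. Blots distinguish full-length permease from free GFP, pre-starvation uptake establishes that the fusion works, and viability counts address cell death. Triplicates would make the missing recovery credible under these conditions.

Those conditions, however, include cycloheximide throughout refeeding, whereas cells leaving lag phase are translating. The drug is intended only to prevent new Fur4 synthesis, but it also blocks production of any protein needed to restore recycling after starvation. In addition, it can promote ubiquitin-dependent endocytosis of permeases, including Fur4, so molecules that return to the surface may be removed again. Either effect could yield intact endosomal protein without uptake in the mutant, and the second could encourage degradation in wild type. Since every refed sample receives the drug, none of the controls separates an unusable pool from one whose reuse has been suppressed.

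The proposed outcome would therefore show no net functional recovery during translation arrest, leaving the reserve question open.

Cycloheximide is also largely unnecessary here. Glucose has already shut off the GAL promoter, the transcript has had 80 minutes to decay before refeeding, and the chase glucose maintains repression. Some message could survive starvation, but substantial new synthesis should appear as an increase in full-length protein per culture volume on the planned blots.

The next step is to split each starved culture, mutant and wild type, and refeed with and without cycloheximide, keeping the existing readouts. If surface fluorescence and uptake recover without the drug as the internal pool falls, with no rise in total Fur4-GFP, count that pool as reusable. If total protein rises, recovery cannot be credited to the reserve alone. Recovery confined to vps37Δ would support a reserve only when degradation is blocked, so a wild-type model should follow the wild-type result. If uptake stays flat even without cycloheximide, assign that strain no usable reserve over the first hour of refeeding.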